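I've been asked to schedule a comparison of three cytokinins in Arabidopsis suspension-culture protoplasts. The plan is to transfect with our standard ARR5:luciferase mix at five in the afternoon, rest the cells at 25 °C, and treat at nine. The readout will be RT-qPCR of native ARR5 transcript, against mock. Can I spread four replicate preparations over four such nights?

A long wait between transfection and stimulus makes me pause, since output that collects beforehand can obscure the response. With live ARR5:luciferase readings, an overnight rest hides most induction, probably because enzyme accumulates. For those I would start at six hours, and add ARR2 to enlarge an otherwise weak rise.

But that masking requires me to be measuring the accumulated product. I'm measuring the cells' own message, and leftover luciferase contributes nothing to that. Endogenous transcripts respond to cytokinin about as well at sixteen hours as at six, so my morning cells should be fit for the comparison.

The schedule stands, with the DNA mix unchanged. I'll book four nights, divide each preparation among the three cytokinins and mock, and harvest all four treatments after the same exposure.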